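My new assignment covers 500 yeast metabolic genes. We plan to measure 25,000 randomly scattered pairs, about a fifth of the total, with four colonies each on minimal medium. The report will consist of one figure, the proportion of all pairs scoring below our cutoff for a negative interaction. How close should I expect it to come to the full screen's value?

A thinly and randomly filled table makes me think about overlap. Two genes will share only about 20 partners, which probably makes it hard to tell which genes are alike. That is the suggested reason why, with half or more unmeasured, a random panel crossed against everything can give better imputation. Labs disagree about that advantage, and anyone imputing should check it by masking a dense map.

But poor overlap does harm only if profiles get compared, and my report needs just a proportion. I'll choose no neighbors and predict no scores. This is ordinary random sampling, so the estimate is unbiased, with a standard error of at most √(0.25/25,000), about 0.3 percentage points.

I'll scatter the pairs as planned, count those below the cutoff, and report the proportion with its confidence interval.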